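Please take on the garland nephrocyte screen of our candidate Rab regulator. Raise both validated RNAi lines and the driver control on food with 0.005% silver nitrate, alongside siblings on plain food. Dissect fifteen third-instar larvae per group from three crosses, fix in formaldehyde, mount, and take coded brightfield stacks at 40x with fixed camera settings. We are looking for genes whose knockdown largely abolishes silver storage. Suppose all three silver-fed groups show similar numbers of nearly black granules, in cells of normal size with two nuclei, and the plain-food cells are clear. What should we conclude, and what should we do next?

My first concern is whether the dark granules really represent stored silver. Nephrocytes are full of vesicles, and pigment or fixation deposits could look dark in brightfield. But the plain-food siblings share the genotypes, fixation and optics, and their cells are clear. Silver feeding might conceivably provoke melanisation, although I would expect irregular patches or damaged cells from that, rather than discrete granules in normal binucleate cells. Formaldehyde might darken silver already present, but the cells would still have had to accumulate it.

Could the knockdowns resemble the driver control for a misleading reason? Nearly black granules leave little range for measuring intensity, and days of feeding could let a slow cell catch up with a normal one. I could therefore easily be missing a moderate uptake defect. However, I am screening for near abolition of storage, which would give pale cells or far fewer granules, and saturation would not hide that. Normal cell size and nuclear number also make it unlikely that shrunken or fused cells are distorting the counts.

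Residual protein remains possible, as with any RNAi, and some silver could have been stored before depletion took hold. Still, two validated lines agree across fifteen larvae per group from three crosses, scored under code. That is a sound negative for a screen, though it cannot show that the gene is dispensable. A shorter feed or a tracer pulse would address uptake rate, which is outside what I set out to find.

I would conclude, with good confidence, that knocking down this regulator does not largely abolish silver storage in garland nephrocytes under these conditions. I would record it as a non-hit in those words and move on to the next candidate without further experiments.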